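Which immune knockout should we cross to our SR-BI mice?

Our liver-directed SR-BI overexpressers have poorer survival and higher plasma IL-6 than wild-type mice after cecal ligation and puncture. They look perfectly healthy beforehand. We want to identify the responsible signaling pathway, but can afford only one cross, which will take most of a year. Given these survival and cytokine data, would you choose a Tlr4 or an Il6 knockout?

Survival and cytokine data like yours arise from both the inflammatory response and the corticosterone that restrains it. Mouse adrenals draw their stored cholesterol from HDL, and excess liver SR-BI probably diverts it. The glands can be almost bare in healthy-looking mice while barely expressing the transgene. Either cross could spend a year chasing the consequences of a hormone shortage, so I would do the following first.

1. Collect adrenals from about five mice per genotype at rest, and again 24 hours after surgery. Stain frozen sections with Oil Red O and express droplet area as a percentage of cortex. Use a counterstain and same-batch wild-type sections, as yours may look blank. Plasma HDL will not tell you what is stored.

2. Assay corticosterone in about eight septic mice of each genotype. Compare across genotypes, since an increase over resting values can still be inadequate.

3. Set up the decisive experiment, with steroids and vehicle in both overexpressers and wild-type mice. Budget 15 to 20 per arm for a large benefit, and more for a formal interaction test.

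4. Straight after surgery, inject 6α-methylprednisolone at 1.6 mg/kg and fludrocortisone acetate at 40 µg/kg subcutaneously. Use 20 mL/kg saline containing 3% dimethyl sulfoxide, and follow with half doses daily for another four days. An additional arm without fludrocortisone checks whether glucocorticoid is enough.

5. Read each treated curve against that genotype's vehicle curve. Steroids can increase deaths among normal mice, so a vanished genotype gap proves little.

If overexpressers benefit and also lack lipid and corticosterone, account for the adrenals before breeding anything. You need that agreement because steroids suppress inflammation in their own right. If they do not benefit, an immune cross becomes easier to justify. The evidence here is thin and confined to antibiotic-treated males in early sepsis, so let your own line's measurements decide.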